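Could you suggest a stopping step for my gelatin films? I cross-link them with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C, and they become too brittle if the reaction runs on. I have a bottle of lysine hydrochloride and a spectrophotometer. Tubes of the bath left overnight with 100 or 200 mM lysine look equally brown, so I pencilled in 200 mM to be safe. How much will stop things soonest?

Start nearer 50 mM. Every mole of lysine hydrochloride carries a mole of chloride, and salt appears to slow this reaction, so 200 mM can develop color more slowly than even 20 mM. Overnight tubes hide this because slow mixtures catch up.

Adjust your stock to pH 7.0 and prepare replicate, film-free baths at 20, 50, 100, 150 and 200 mM, checking that the pH holds. Add a control containing 50 mM lysine hydrochloride and 150 mM NaCl. If it slows toward the 200 mM curve, salt contributes.

Read baseline-corrected absorbance at 437 nm every five minutes for half an hour, then at one and 24 hours. Divide all readings by the late absorbance the high doses share, and take the dose with the greatest apparent conversion within the time your films tolerate.

Expect about a quarter of the reaction to remain after 30 minutes at 50 mM, so wash afterward and confirm that stiffness stops changing. That optimum has limited support and color is indirect, so assay residual aldehyde if timing is critical.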